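A pharmacologist testing plant flavonols on red fluorescent parasites inside macrophages would naturally assume that red light means surviving parasites. Yet some flavonols add light, probably because compound retained by the cells fluoresces. This background grows with dose and understates potency. Treated, uninfected cells reveal it.

A detector cannot tell who sent the light, and the treatment itself may change the background.

**Exercise**

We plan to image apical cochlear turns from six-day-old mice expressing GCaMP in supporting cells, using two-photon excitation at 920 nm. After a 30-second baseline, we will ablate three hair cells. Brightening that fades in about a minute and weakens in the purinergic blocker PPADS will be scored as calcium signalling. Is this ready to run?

**Solution**

Every specimen contains the reporter, so anything the treatment does to the background will be assigned to that reporter. GCaMP corresponds to the parasites' label, ablation to dosing, and the epithelium to the macrophages. Extra light would exaggerate the calcium response and its spread.

The plan needs another control. Damaged cochlear epithelium can brighten without indicator, probably because supporting cells shrink. This also lasts about a minute and is reduced by PPADS, so it passes both proposed tests. Ablate several indicator-negative littermates, matching turn, depth, power, gain and lesion size. In both genotypes, test PPADS within each cochlea at fresh sites. Score calcium only where brightening follows expressing cells and clearly exceeds the negative response.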